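How would I know that something I had switched off was really off? I have been reading about azide, used to pause Salmonella biofilms and ask whether dispersing them requires metabolism. Preservative doses leave the cells active, possibly because biofilms tolerate the poison, so dispersal can look independent of metabolism when it isn't. Any unverified block could mislead in that way.

Now for this month's job.

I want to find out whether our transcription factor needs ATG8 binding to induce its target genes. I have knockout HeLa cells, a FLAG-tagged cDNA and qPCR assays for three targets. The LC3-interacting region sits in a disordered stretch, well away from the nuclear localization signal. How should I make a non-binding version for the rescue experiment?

I will be arguing from what survives a block, so any leak will push me towards "not required". My reflex would be to put alanines at core positions 0 and +3 and check LC3B. That would be my preservative dose, with target induction standing in for dispersal. If other ATG8s held on, I could see rescue and wrongly dismiss the whole family.

Two alanines can indeed disrupt LC3B binding while sparing most other paralogs and the protein's function. Flanking contacts may be responsible, though the evidence comes from just one protein. I can't titrate a mutation as I would azide, so I need two constructs.

I'll make the double-alanine mutant and a deletion of −1 through +8 together. Both will go beside wild type in pull-downs with all six GFP-tagged ATG8s and GFP alone, with recovery normalized to input and bait. Neither gets labelled binding-deficient until every wild-type interaction is strongly reduced. Then I'll check abundance, localization and DNA binding, and take both into the rescue.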